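When does a blank result conceal something that works? UltraID, an enzyme that marks nearby proteins with biotin, needs only a brief, small dose in cell lines. Primary T cells can show nothing until given much more for much longer, possibly because their own enzymes take the biotin. Conditions adequate for an easy case can leave a harder one below detection.

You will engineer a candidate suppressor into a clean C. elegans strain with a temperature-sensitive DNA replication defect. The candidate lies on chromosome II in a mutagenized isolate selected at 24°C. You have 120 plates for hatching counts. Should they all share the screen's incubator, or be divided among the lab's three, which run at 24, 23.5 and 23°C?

| Role | Labelling | Worms |
|---|---|---|
| Easy case | Cell line | Isolate, perhaps with helper variants |
| Harder case | T cells | Candidate alone |
| Inherited condition | Short, small dose | 24°C |
| False verdict | Inactive enzyme | No suppression |

The mechanisms differ, and so do the adjustments. Labelling needs a large increase in input, whereas worms need only slight relief, since too much cooling lets the parent thrive too.

Divide the plates. A true suppressor separated from its original background may barely rescue at 24°C yet clearly rescue at 23.5°C. Check beforehand that parental survivors begin to appear within your range, and extend it if they do not. Put ten mothers each of parent, isolate and two edited lines in every incubator, measuring temperature at the plates. Compare hatching within each, and count rescue seen only below 24°C as partial suppression.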